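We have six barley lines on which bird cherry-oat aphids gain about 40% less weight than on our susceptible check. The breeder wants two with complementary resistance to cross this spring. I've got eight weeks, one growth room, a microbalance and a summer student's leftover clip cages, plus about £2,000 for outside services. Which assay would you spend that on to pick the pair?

I'd spend most of it on electrical penetration graph (EPG) recordings at an aphid lab. Similar weight reductions can hide different mechanisms, and EPG separates trouble reaching the phloem from trouble feeding once there. Get a quote now, as £2,000 may cover only three or four lines plus the check.

- In weeks 1 to 3, shortlist by caging newborn nymphs on ten plants per line, measuring five-day weight, survival and honeydew on preweighed foil. Little honeydew for their size suggests restricted feeding, while normal output suggests toxicity or poor nutrition.
- Meanwhile, reserve about £400 for SNP genotyping all six. Close relatives sharing haplotypes at known resistance loci probably carry the same genes.
- In weeks 4 to 7, aim for 15 usable eight-hour recordings per line, each with a fresh aphid and plant. Compare time to first phloem contact and duration of ingestion.

Cross the two least related lines with contrasting profiles. If EPG is unavailable or shows no contrast, choose on honeydew, relatedness and agronomic merit.

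Different mechanisms make different genes likelier, but only the progeny can show that they stack, so ask for a backup cross. Start staggered sowings of all six now, vernalizing any winter types, so your eventual pair flowers together.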